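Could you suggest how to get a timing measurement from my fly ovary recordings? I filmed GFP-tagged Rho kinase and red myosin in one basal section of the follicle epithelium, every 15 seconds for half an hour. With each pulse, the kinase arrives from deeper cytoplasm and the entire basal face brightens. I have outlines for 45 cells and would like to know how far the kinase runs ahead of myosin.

Most people would start by averaging each channel over each cell, and that is right here. Such averages fail when a protein, like myosin phosphatase, shifts within the imaged plane so that local gains cancel losses. Your kinase enters from outside the section and raises the total, so your outlines capture its pulses.

Correct bleaching, divide each trace by its mean, and find the τ that maximizes corr[myosin(t), kinase(t + τ)] in each cell. A negative value means the kinase leads. Expect a lead of roughly a minute.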